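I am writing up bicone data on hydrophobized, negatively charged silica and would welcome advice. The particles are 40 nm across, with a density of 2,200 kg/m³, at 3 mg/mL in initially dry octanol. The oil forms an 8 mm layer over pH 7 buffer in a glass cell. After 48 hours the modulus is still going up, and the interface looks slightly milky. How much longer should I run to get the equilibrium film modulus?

Running longer may only collect more sediment. Oil/water interfaces usually carry negative charge and can repel your silica despite its coating. Water dissolving into octanol appears to make the particles aggregate, and the bicone cannot tell fallen aggregates from an adsorbed film.

Do not take comfort from the Stokes velocity, v = Δρgd²/(18η), because aggregates fall far faster than 40 nm spheres. Nor would a rise in presaturated oil prove adsorption, since that oil could destabilize the particles from the outset.

First, and most importantly, test settling against water content. Prepare glass vessels with 8 mm of dispersion in dry, partly wet and saturated octanol, plus dry octanol over buffer. Record haze and supernatant concentration over 48 hours. Avoid plastic tubes, which may not show the settling.

Second, estimate the deposit in monolayers as N ≈ ΔcH/(0.6ρd), using the mass concentration lost, oil depth, particle density and diameter. If you lost a tenth of your silica, Δc would be 0.3 kg/m³, giving (0.3 × 0.008)/(0.6 × 2,200 × 40 × 10⁻⁹), or about 45 monolayers.

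Third, if wetter samples settle faster, start from dried octanol and use only data preceding appreciable deposition. Do not present later amplitude sweeps as film properties.

Fourth, check adsorption by pendant drop at several pH values against a particle-free blank, ideally including positive silica as a control. Lower tension supports adsorption if you exclude impurities. Unchanged tension still permits sparse coverage.

Finally, read the results together. With no plateau, haze and unchanged tension, write that sedimentation is probable and that there is no evidence of spontaneous adsorption. The same particles may still stabilize droplets under vigorous mixing.

Support for this picture is indirect and narrow, and the presaturation effect is inferred from settling behavior, so take your time limit from your own samples.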